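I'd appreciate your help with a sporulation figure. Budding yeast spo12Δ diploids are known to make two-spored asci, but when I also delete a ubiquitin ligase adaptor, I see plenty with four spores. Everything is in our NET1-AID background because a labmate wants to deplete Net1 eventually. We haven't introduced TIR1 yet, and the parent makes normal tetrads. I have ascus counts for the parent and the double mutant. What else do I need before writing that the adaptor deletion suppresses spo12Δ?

Above all, you need two more diploids: spo12Δ with NET1-AID, and your double mutant with ordinary NET1.

The tag may be doing some of the rescuing. Degrons can reduce a protein's level with no TIR1 present. Net1 holds Cdc14 inactive and Spo12 helps release it, so having less Net1 could matter greatly in spo12Δ while barely affecting your parent. That is why putting the same tag in everything doesn't make its effect drop out. Here is how I would proceed.

1. Count NET1-AID as a mutation. After those two diploids, fill out all eight: wild type, spo12Δ, the adaptor deletion and the double, each with either NET1 allele. Sporulate them side by side.

2. Measure Net1 in uninduced tagged and untagged cells at equivalent meiotic stages. Use a Net1 antibody so that you can see both forms. A tag can remove something like nine tenths of a protein, though that size comes from just one case, so let your blot decide.

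3. Take the four-spored fraction in the double and subtract that in spo12Δ with the same NET1 allele. Get your error bars from separate cultures.

4. Write your intended sentence if the untagged double is still rescued. If tagged spo12Δ already makes extra tetrads, name the tag as a suppressor and give the deletion credit only for the increase beyond that. If tetrads need both changes, say that they act jointly.

5. If low Net1 looks responsible, bring it back to normal and look for dyads to return. Alternatively, lower untagged Net1 with a weaker promoter and look for the same rescue.

Don't discard the adaptor merely because the untagged double makes dyads. Its other targets may build up and obstruct division, so retest with any suspected obstruction removed. And if tagging changes neither the blot nor the mutants, as often happens, interpret the cross as usual.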